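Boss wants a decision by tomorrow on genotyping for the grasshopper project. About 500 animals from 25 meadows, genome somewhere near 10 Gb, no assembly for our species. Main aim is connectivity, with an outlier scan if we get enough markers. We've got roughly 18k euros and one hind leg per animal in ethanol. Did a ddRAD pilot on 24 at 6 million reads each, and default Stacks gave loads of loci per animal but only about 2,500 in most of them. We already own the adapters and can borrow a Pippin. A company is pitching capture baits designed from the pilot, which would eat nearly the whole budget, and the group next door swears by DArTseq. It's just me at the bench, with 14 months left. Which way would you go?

I'd stay with ddRAD. Your 2,500 shared loci are already enough for connectivity, and you own the adapters. Present the outlier scan as exploratory, since any of these methods samples very little of 10 Gb.

Spend six to eight weeks improving locus sharing first:

1. Most likely, reads are spread over too many fragments. If depth is below about 10x and deeper samples share more loci, narrow the Pippin window, or use a rarer cutter compatible with your adapters.

2. Default Stacks settings may be splitting alleles. Try M = n from 3 to 6 and see whether shared loci increase.

3. The cstacks merge can silently lose shared loci, especially deep ones. That's uncertain for insects and current versions, so compare a second merge before changing libraries. Run ustacks (-m 1 -M 2 -N 4) on the pooled, sample-labelled consensus sequences and keep tags present in at least half the animals. Collapse those at least 98% identical, since separate alleles hide SNPs. If sharing improves, map to these.

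4. If gaps persist at good depth, suspect restriction site polymorphism, which is common in grasshoppers, and keep the consistently recovered loci. Gaps concentrated in particular animals suggest degraded DNA, so check those on a gel.

Retest the same 24, aiming for 15 to 20x, then run plates with meadows randomised and 5% replicates. At pilot depth you need 3 billion reads, which should fit your budget, but get a quote today. If it's tight, drop to 15 animals per meadow. Extract from half of each femur and keep the rest.

Capture is the fallback if sharing stays too poor, though on fewer animals. DArTseq wins if bench time becomes limiting, but it also suffers restriction site dropout and needs its own pilot.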